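Multiplex bead assays are meant to measure many antibodies at once, using beads coated with different target proteins. During weeks of refrigeration, however, some beads' signals climb while others sink, probably through protein instability. No single correction repairs this. More generally, cooling a preparation does not guarantee that its components stay as they were.

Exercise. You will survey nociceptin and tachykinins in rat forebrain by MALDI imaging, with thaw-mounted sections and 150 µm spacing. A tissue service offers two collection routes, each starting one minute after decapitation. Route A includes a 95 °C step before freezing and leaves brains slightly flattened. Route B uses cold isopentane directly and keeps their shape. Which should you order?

Solution. Route B relies entirely on cold to restrain a reactive mixture, so its components can change, each at its own rate, whenever that restraint is insufficient. The peptides correspond to the bead proteins, and freezing to refrigeration. Here the agent is known: peptidases act until frozen and probably resume during mounting. Parents fall, fragments rise, and nociceptin would be wrongly scored as absent.

Moving beads to a freezer is a workable remedy, but brain needs its enzymes permanently disabled. Order Route A, specifying conductive heating of the whole, fresh brain at 95 °C within one minute, a complete cycle, and storage at −80 °C. Nociceptin becomes detectable, many intact peptides gain two- to sixfold, and the flattening does not compromise imaging at this spacing.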